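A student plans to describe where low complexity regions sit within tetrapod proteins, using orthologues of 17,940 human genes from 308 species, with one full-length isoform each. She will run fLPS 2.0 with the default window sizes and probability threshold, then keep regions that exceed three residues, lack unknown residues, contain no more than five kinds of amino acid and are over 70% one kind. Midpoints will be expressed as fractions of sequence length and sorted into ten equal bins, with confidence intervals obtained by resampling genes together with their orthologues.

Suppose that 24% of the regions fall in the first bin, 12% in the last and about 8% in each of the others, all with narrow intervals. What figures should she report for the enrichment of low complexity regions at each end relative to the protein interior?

The fLPS program finds compositionally biased segments by sliding windows along a sequence, asking how improbable each window's residue counts are given background frequencies, and then merging and trimming the hits to the most strongly biased stretch. The score depends on composition and length, with no term for position. The student's filters, which select nearly homopolymeric regions, likewise apply the same rule all along the protein.

It is reasonable to ask whether the window sizes and threshold could create the pattern, since they decide which regions are found. To do so, they would have to make the same stretch much easier to detect near an end than in the middle. A run of alanines, however, receives the same score in either place. Edge effects on short regions are limited to about one minimum window, 15 residues, compared with roughly 50 residues per bin in a typical protein. They also tend to work against the ends, because fewer windows cover those residues and a region's midpoint cannot lie at the very tip. Different settings would admit a different set of regions, which is a reason to state her definition, but they offer no plausible way to manufacture a threefold excess in the first bin.

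The bins cover equal shares of each protein, so their percentages can be compared directly. Resampling genes together with their orthologues also avoids treating one inherited repeat in hundreds of species as hundreds of independent observations.

She should therefore report **a threefold enrichment in the N-terminal tenth (24/8) and a 1.5-fold enrichment in the C-terminal tenth (12/8)** relative to the interior, with intervals obtained by calculating these ratios in each bootstrap sample. Dividing by the uniform expectation of 10% would give 2.4 and 1.2, but those figures compare each end with the whole-protein average.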